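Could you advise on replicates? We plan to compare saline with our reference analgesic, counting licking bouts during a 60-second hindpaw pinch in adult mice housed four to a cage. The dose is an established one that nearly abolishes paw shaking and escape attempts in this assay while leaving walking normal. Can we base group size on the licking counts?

Before sizing a study on one behavior, I ask whether another could take over its share of the observation time. If so, a low score might mean a stronger reaction. In the pinch test, sensitized mice can lick less, probably because they are busy shaking the paw.

That requires a rival response to increase, however. Your dose suppresses shaking and escape as well, and the animals still move normally. This is strong analgesia, which licking alone can detect.

So yes, use the licking counts. Take the variation between mice from pilot or earlier control data, choose the smallest reduction you need to detect, and run an ordinary power calculation. Randomize treatment within cages, score blind, and treat each mouse as one replicate, however many bouts it contributes.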